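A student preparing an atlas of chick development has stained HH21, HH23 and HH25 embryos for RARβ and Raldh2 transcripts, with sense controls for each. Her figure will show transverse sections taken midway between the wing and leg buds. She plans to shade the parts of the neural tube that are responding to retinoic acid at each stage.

**1. When would RARβ give a misleading map in embryos of this age?**

It would do so in the late tailbud, where it stains weakly despite active signalling. Crabp2, which has different response elements, reveals the activity there.

**2. Does that concern affect her figure?**

It does not. Sections between the limb buds contain trunk neural tube flanked by somites, where RARβ reports activity well.

**3. How should she proceed?**

She should use her existing slides, shade the neural tube wherever RARβ staining exceeds the sense control, and label the map as qualitative.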